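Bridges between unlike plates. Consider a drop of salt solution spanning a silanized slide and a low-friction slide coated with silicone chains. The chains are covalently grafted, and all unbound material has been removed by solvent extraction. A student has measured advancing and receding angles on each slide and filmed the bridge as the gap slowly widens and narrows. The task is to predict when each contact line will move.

The measured angles can be used directly. Had the slippery slide held free oil, that oil could have crossed the bridge and formed a pinning ridge on the other slide, widening its angle range. Grafted chains cannot migrate, and the unbound material is gone. Therefore, keep each contact radius fixed while its angle lies between that slide's two limits. Let the line retreat at the receding angle and spread at the advancing angle, solving for the bridge shape at constant volume. Each line moves when it reaches its own limit.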